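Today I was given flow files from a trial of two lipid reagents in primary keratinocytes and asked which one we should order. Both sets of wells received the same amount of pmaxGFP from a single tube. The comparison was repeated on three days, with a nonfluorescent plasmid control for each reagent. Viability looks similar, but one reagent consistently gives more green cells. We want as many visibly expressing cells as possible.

The usual approach is to rank by percent positive, which can mislead when samples carry different GFPs, because even a close relative may be dimmer and leave more cells below the gate. I would need matching reporters if I were comparing pmaxGFP with a TurboGFP vector. These wells all received the same reporter plasmid, so that concern does not apply. I will gate each reagent against its nonfluorescent control, compare percentages and intensities within each day, and order the reagent that reliably gives more positive cells.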